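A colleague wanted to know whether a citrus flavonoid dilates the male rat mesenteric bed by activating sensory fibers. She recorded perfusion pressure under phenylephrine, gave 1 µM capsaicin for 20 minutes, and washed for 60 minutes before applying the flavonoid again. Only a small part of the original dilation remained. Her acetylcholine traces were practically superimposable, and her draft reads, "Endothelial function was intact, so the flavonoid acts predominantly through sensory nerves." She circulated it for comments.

The acetylcholine traces do not establish intact endothelial function. Capsaicin liberates calcitonin gene-related peptide (CGRP), which opens endothelial pannexin-1 channels and suppresses nitric oxide (NO) synthesis. At her chosen time, stimulated NO may be almost absent, with prostanoids and continuing hyperpolarization sustaining acetylcholine relaxation. A purely endothelial flavonoid could give her result. Washing longer may not help, since NO synthase expression declines by three hours.

She should add these experiments, each with time-matched vehicle controls. The first is the essential replacement for her present control.

1. Test NO separately, preferably in companion beds because potassium stimulates nerves. Start 10 µM indomethacin 15 minutes ahead and keep it present. Contract with 70 mM KCl in place of equimolar sodium, then give 100 nM acetylcholine for one minute. Test before capsaicin and 60 minutes afterward. Without indomethacin, the deficit stays hidden.

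2. Apply the NO donor SNAP at 300 nM for two minutes. If SNAP works while acetylcholine weakens, report an endothelial treatment effect and retain those beds.

3. Under phenylephrine, test the flavonoid with and without 100 µM nitro-L-arginine, allowing at least 45 minutes. Include indomethacin, since blockade beyond an hour also recruits prostanoids.

4. With both inhibitors and equal tone, calculate percentage relaxation after vehicle minus that after capsaicin. A surviving gap supports nerves. If it closes, NO loss could explain her finding, although nerves and NO might operate in series.

5. Seek confirmation without capsaicin pretreatment, using 300 nM CGRP(8–37), or beds taken seven days after applying 10% phenol to the superior mesenteric artery, alongside shams. Phenol injures sympathetic fibers too. Denervated beds should dilate to CGRP but not to capsaicin.

She could also protect NO by giving CGRP(8–37) from 15 minutes before and throughout capsaicin, then verifying desensitization and antagonist washout.

This concern rests on one laboratory's work, and her first two experiments will show whether it applies. Meanwhile, the draft should describe a "capsaicin-sensitive" response that either sensory nerves or endothelial NO could mediate.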